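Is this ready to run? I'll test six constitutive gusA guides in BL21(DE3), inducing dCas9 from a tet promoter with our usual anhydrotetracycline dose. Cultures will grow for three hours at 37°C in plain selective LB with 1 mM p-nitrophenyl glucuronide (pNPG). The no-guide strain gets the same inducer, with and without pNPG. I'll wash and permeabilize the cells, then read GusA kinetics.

With an inducer in the reference culture, I ask whether it could turn the target down by itself, since a sunken baseline makes good repression hard to see. Your plan resembles one where that happens. With pBAD-dCas9, 0.2% arabinose suppresses gusA, probably because cells given a preferred sugar shut down other feeding pathways. Users of that system should start uninduced, as leak alone can give about 100-fold knockdown.

That problem depends on adding the sugar, however, and you add none. Anhydrotetracycline acts at trace concentrations and isn't a carbon source.

Go ahead as written. Record OD600 after washing, follow absorbance at 405 nm every minute, and normalize the linear slope to cell volume and density. Divide the pNPG-induced control's activity by each guide's to get fold knockdown.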